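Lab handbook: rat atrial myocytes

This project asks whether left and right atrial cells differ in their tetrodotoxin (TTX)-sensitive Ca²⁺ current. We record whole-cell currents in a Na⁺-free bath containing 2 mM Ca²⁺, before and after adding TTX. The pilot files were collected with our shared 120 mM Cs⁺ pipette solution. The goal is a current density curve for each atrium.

Taken at face value, the pilot files could suggest that an atrium lacks a current it really has. Cs⁺ escapes through Na⁺ channels, and TTX blocks that efflux too, so the subtracted trace combines opposing currents.

1. Replace the internal solution with 150 mM N-methyl-D-glucamine (NMDG), 4 mM Mg-ATP and 5 mM EGTA. This matters most, because NMDG⁺ cannot carry outward current through these channels.
2. Titrate to pH 7.3 with HCl, correcting overshoot with Tris base. CsOH, KOH or NaOH would reintroduce permeant ions.
3. Use the same NMDG-based bath for both atria, so that solutions cannot explain a difference.
4. Hold at −100 mV and step from −90 to −25 mV in 5 mV increments, which limits L-type overlap.
5. Subtract sweeps recorded in at least 10 µM TTX, then divide by capacitance to allow for cell size.
6. Inspect each cell before averaging. Outward differences suggest incomplete dialysis or drift.

The evidence for masking comes from limited mouse ventricular work. Check its extent in rat atria by comparing the two internal solutions.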